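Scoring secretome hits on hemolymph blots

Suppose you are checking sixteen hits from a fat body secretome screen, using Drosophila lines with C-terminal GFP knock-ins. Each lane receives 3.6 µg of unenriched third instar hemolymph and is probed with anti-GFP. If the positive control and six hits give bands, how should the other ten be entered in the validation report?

Interpretation: Those ten may still circulate. Under these conditions even established circulating proteins go undetected, very roughly half the time or more. One good control cannot reveal that rate, and transcript levels are an unsafe guide to which fusions will show.

Possible causes: GFP might disturb the protein or be clipped off, or faint bands might be lost in background. Neither explanation has been confirmed.

Check: Blot several known circulating proteins, tagged identically, beside an untagged line at 3.6 µg and a several-fold larger load. Score bands of the predicted size. Matching low detection rates for controls and hits at one load mean that the assay could be responsible, without validating any of the ten.

Remedies: Heavier loading may or may not help. If controls remain blank, try GFP immunoprecipitation, whose value also has to be shown by recovering them. UAS overexpression can uncover a priority hit, though experience extends to a single protein and a band won't prove native circulation.

Decision: Give blanks more weight at a load that detects nearly every control. If many controls are missed, report the ten as inconclusive and assay them differently.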